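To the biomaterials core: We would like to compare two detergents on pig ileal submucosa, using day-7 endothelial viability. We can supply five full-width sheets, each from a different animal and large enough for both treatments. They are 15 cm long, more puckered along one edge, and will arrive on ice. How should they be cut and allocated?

Variation between pigs is the usual worry, but each of yours can supply both treatments. What concerns us is taking samples from a visibly uneven surface, since groups drawn from different spots inherit those spots' differences. Ship surveys can record cooling in a warming ocean region, possibly because their routes drift into colder water.

Here the scalpel sets the route. If puckered tissue suits cells poorly, whichever detergent receives more of it will look unfairly harsh.

In pig jejunum, smooth submucosa beats the wrinkled tissue alongside it by about 40 viability points, which can reverse a ranking even when DNA and collagen match. Ileum needs its own check. We suggest photographing each sheet, separating the textures and randomizing pieces of each to both detergents. Comparing textures under one detergent should reveal any regional effect. Judge the detergents by their day-7 difference within each texture and pig.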